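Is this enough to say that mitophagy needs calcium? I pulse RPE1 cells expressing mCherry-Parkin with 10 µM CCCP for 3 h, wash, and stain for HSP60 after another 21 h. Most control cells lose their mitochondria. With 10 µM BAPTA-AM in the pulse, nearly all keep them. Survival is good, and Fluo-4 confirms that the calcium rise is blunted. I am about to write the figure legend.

Retained mitochondria can arise in two ways. The cell may fail at a step peculiar to mitophagy, or the autophagy pathway shared by many cargoes may stall. BAPTA-AM can cause the second at 10 µM, and both look alike in an HSP60 stain. Your survival and Fluo-4 controls would pass either way.

The decisive step is to choose the dose by measuring autophagic flux.

1. Set up vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP. Keep your short pulse, and load the chelator identically in every assay.
2. Use paired wells for each condition. Add 200 nM bafilomycin A1 to one for about 2 h before harvesting both.
3. Blot for LC3, normalize the lipidated LC3-II band for loading, and calculate flux = LC3-II with bafilomycin − LC3-II without it. A strong band alone could mean either induction or blocked turnover.
4. Reject any dose that lowers flux relative to its matching vehicle, however impressive the retention.
5. At a dose that passes, repeat the pulse and 21 h recovery. Score the percentage of cells with more than five mitochondria.

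In your cell type, 5 µM is the best first candidate for inhibiting clearance while sparing flux, though you should expect a weaker block. If only flux-suppressing doses work, chelation cannot establish specificity.

Next, image live cells to see whether fragmentation, Parkin recruitment or perinuclear clustering is affected. Compare equimolar EGTA-AM, which binds calcium much more slowly. Inhibition by BAPTA alone suggests fast, local signals, although off-target effects remain possible. Seek genetic support by silencing the mitochondrial calcium uniporter or all three IP3 receptors together, since single knockdowns can miss the effect.

Evidence for this dose window is limited, and a nonsignificant difference does not prove normal flux. Examine the size and uncertainty of the difference across your own replicates.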